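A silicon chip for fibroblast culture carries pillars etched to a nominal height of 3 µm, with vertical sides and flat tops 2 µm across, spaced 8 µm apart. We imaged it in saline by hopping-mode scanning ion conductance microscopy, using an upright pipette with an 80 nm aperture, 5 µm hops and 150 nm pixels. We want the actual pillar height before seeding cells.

Each pixel records where the ion current falls to the setpoint. A narrow apex with near-vertical walls may obstruct so little current that the pipette continues to the substrate and misses the feature.

These tops, however, span 2000/80 = 25 apertures and about 13 pixels. They face the opening just as the floor does, so the pipette stops at essentially the same gap d above both. For pillar height H, the difference in readings is (H + d) − d = H.

Level the existing scan and subtract the floor height from each plateau's centre.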